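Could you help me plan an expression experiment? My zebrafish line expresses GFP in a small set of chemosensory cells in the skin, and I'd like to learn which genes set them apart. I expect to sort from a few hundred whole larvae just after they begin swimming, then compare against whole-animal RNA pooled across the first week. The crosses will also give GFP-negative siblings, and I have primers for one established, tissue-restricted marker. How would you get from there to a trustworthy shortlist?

I would spend one sort on a check before profiling. In one line labelling sensory accessory cells, a microarray comparison like yours is topped by pancreatic enzymes, even with GFP gated against PE. Some real markers come in at roughly 100 to 150, and some familiar ones further down. You need to find out whether your line shares the problem.

Run positive larvae and negative siblings through the same gate, noting whether the siblings give events. Use qPCR to measure elastase 2 and your marker in anything collected from either group, in whole larvae of the sorting age, and in your first-week pool. Then follow the result.

If elastase is enriched against neither reference, skip dissection. I would still use same-age RNA, as it costs little.

If it is enriched only against the pool, that points towards younger animals making normal carry-over look large. Switch to the same-age reference.

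If it stays enriched against same-age larvae and the siblings give events, your gate admits autofluorescent cells, which may be pancreatic. Try tightening it.

If it stays enriched and the siblings give nothing, weak reporter expression in the pancreas is a possibility. Try removing the viscera before dissociation.

In those last two cases, repeat the qPCR. Adopt the change if elastase falls and your marker holds, and rework the preparation if not.

After profiling, look up where the leading genes are normally expressed. With elastase unenriched and no unrelated organ dominating, start at the top. Otherwise, treat that organ's genes as suspect and sample through at least the first 150, using your marker's position as a provisional guide to going deeper. Low enrichment won't mean a gene is absent, because expression elsewhere in the animal pulls its ratio down.

Finally, qPCR on the sort cannot say which cells made a transcript. Run whole-mount in situs, and shortlist only the genes that appear in your chemosensory cells.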